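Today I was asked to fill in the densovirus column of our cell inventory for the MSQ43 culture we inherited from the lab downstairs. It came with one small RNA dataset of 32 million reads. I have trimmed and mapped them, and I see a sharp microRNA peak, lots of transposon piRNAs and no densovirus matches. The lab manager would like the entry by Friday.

Test this flask by RT-PCR before entering a verdict. I will make random-primed cDNA from DNase-treated total RNA and amplify two densovirus regions and a ribosomal protein gene, with positive, water and no-reverse-transcriptase controls. My mapping cannot settle it, because one persistently infected stock may be full of viral small RNAs while another of the same line has none. Those handsome host peaks only tell me the library is sound. Meanwhile the column reads "undetermined." A confirmed positive changes it to "infected," and a controlled negative to "virus not detected."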